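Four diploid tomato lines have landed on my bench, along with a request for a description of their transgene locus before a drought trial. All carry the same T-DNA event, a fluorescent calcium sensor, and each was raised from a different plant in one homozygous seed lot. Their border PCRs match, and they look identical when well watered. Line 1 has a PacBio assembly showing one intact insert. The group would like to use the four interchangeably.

A border PCR sees only the DNA between its primers, so matching bands can come from chromosomes that differ enormously just beyond them. Choosing four plants gave us four chances to fix different versions from that seed lot. I cannot extend line 1's assembly to the rest, and a difference might only show once water runs short.

I need the founder records and leaves from the actual trial generation. I will obtain long reads for each line and keep the assemblies separate. A duplication longer than the reads could still leave normal-looking flanks, so I will also divide windowed coverage by the genome-wide median over several hundred kilobases in both directions. Ordinary sequence should sit near 1, a heterozygous duplication near 1.5 and a homozygous one near 2. Split reads will give me junctions for screening individuals by PCR.

I should also drought some of the original lot and look for distinct classes. All four lines may well match, as there is little evidence on frequency. Meanwhile, lines 2 to 4 go down as homozygous, with flanking structure undetermined.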